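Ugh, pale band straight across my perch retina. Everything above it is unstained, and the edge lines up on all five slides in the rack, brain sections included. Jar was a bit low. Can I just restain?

Yes. A matching edge across all five slides means the stain didn't reach high enough, and the tissue should be fine.

1. If they're coverslipped, soak in xylene until the coverslips slide off unaided, then use fresh xylene to remove the mountant.
2. Rehydrate through 100%, 95% and 70% ethanol to water, a few minutes each.
3. Assuming this is cresyl violet, even things out first by destaining in 70% ethanol with a few drops of acetic acid, then rinse. Otherwise the lower part may end up darker.
4. Restain for your usual time, with the solution well above the tissue.
5. Differentiate, dehydrate, clear and mount as usual.

Try a brain slide first, and handle the retina gently, as it may lift. Check the level in every jar with a rack of blank slides, since a low xylene or alcohol bath can leave a line too.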